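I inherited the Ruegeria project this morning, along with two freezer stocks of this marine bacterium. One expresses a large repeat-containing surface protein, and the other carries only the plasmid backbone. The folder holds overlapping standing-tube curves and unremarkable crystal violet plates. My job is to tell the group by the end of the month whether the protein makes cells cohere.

What if it grips only when cells are already squeezed together? Nothing in the folder tests that, so I cannot say no yet. I'll spin down 5 mL of each strain at OD600 0.5, keep the supernatant on, and roll the matching tubes at 33 rpm. I must resist vortexing, because I need to watch the pellets come apart. I'll follow OD at the top for two hours and compare curve areas over three independent runs. Slower clouding, with equal totals after resuspension, would point toward cohesion without proving direct binding.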